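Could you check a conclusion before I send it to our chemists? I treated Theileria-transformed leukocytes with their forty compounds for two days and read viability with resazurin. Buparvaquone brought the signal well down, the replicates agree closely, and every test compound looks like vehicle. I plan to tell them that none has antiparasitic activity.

Your signal comes from the host cells. A compound can lower Theileria load about as much as buparvaquone while those cells grow normally for days, so your control cannot validate these negatives. Tell the chemists that host growth was unaffected and antiparasitic activity is undetermined. Then repeat all forty treatments with both controls, stain with DAPI and a parasite nuclear marker, and count parasite nuclei in at least 50 cells per condition in three experiments. Call hits on reduction, 1 − (treated nuclei per cell / vehicle nuclei per cell), whatever the viability.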